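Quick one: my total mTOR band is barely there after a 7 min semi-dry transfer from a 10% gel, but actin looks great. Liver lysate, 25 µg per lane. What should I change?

Change the transfer first. mTOR is about 289 kDa, and seven minutes will move actin easily while leaving much of a protein that size in a 10% gel. Your 25 µg load should be enough.

For the next run, I would do the following:

- Use a 3 to 8% Tris-acetate gel or a 6% Tris-glycine gel, and run until the 250 kDa marker is well into the resolving gel.
- Wet transfer at 30 V overnight at 4 °C, or at 100 V for 2 hours with good cooling.
- Use 25 mM Tris, 192 mM glycine, 10% methanol and 0.02 to 0.05% SDS. Less methanol and a little SDS help large proteins leave the gel.
- Transfer to 0.45 µm PVDF, prewetted in methanol.
- Use vinculin (about 120 kDa) as the loading control, since actin may run off a 6% gel.

If you only have semi-dry equipment, use the lower percentage gel and the high molecular weight program, or about 30 minutes at 25 V if your system allows it.

The quickest check is to Coomassie stain the gel after transfer and Ponceau stain the membrane. Heavy bands remaining at the top of the gel, or a poorly transferred 250 kDa marker, point to incomplete transfer. Keep the top of the resolving gel when trimming, because mTOR barely enters a 10% gel.

If large proteins transfer well and mTOR is still faint, run a HEK293 or HeLa lysate alongside. A good band there implicates the liver preparation, so homogenize frozen tissue cold with fresh protease inhibitors, avoid the fat layer after spinning, and heat at 70 °C for 10 minutes to limit aggregation. If both are weak, try fresh primary antibody overnight at 4 °C, typically at 1:1,000 in 5% BSA/TBST.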